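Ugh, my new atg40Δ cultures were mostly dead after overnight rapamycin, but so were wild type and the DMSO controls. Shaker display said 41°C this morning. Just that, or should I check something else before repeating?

Almost certainly just that. A night at 41°C can kill lab yeast, and dead wild type and DMSO controls point away from both rapamycin and the deletion.

Before repeating, find out whether someone changed the setpoint or the shaker overheated. Set it to 30°C and check a thermometer in a flask of water after a few hours of shaking. If it creeps up, use another shaker, since one without cooling can overshoot in a warm room. Tape a note with your temperature and finish time to the lid.

Restart from plates or glycerol stocks that weren't in there, and keep the rapamycin dose the same. If the controls die again at a confirmed 30°C, make fresh medium and rinse the flasks well to remove any detergent.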